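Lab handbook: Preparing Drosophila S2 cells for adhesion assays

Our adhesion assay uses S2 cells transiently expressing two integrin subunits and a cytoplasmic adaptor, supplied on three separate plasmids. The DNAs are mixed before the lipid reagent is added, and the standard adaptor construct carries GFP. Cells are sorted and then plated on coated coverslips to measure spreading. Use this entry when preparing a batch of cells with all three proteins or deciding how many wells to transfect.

1. Give each plasmid a distinct, bright reporter, or merge genes if channels are limited. GFP alone is insufficient: despite thousands of delivered copies, perhaps only half of expressing cells show all three plasmids, or a third if you use four.

2. Run each plasmid singly, so that spillover can be compensated.

3. Set each color's threshold using a transfection lacking only that plasmid, which captures background from the others.

4. Sort live singlets exceeding all three thresholds, because partial cells may lack a required protein. Log any-positive and all-positive fractions separately.

5. Before scaling up, compare fixed total DNA with a full dose of each for all-positive yield, geometric mean intensity and toxicity. Extra DNA tends to add toxicity without rescuing co-expression.

6. Calculate wells from your measured all-positive yield. The proportions above come from one mammalian line and reagent, and may not hold in S2 cells.

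7. Recheck sort purity, and compare spreading in complete, partial and negative cells to validate the gate. Plasmid qPCR cannot do this, since unexpressed DNA also amplifies.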